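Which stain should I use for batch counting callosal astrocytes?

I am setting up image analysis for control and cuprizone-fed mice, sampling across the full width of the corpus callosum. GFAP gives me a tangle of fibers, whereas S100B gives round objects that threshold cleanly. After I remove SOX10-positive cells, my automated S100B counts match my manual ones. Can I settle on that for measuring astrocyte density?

Your eyes and your software overlook the same unstained cells. S100B is nearly complete against GFAP at the demyelinating midline, but may miss roughly one astrocyte in three laterally. For lateral lesions, prefer GFAP despite the tangle.

That estimate is thinly supported, so put both antibodies on the same sections with SOX10 and DAPI. Count SOX10-negative cells having only GFAP (G), only S100B (S) or both (B). Compare (S+B)/(G+S+B) with (G+B)/(G+S+B), the upper limits on S100B and GFAP coverage. For each subregion, pick whichever stays high and similar across treatments.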